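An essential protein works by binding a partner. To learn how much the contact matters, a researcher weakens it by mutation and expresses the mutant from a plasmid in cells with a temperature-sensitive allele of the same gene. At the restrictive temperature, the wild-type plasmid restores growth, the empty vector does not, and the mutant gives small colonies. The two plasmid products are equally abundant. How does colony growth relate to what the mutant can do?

The usual reading treats the heated host as a null, but an inactive protein may survive and still bind.

Let P, M and R be free partner, mutant and resident protein, with dissociation constants Km and Kr. At equilibrium, working complexes equal PM/Km and dead complexes equal PR/Kr. The mutant's share of bound partner is therefore

(M/Km)/(M/Km + R/Kr).

Raising Km lowers this share at unchanged M. Thus, despite equal expression, small colonies do not prove an intrinsic defect, even at that temperature. Setting R to zero makes the share one, and weak binding may then suffice.

So remove the resident protein by promoter repression or by plasmid shuffling in a deletion strain. Confirm its loss with a blot that distinguishes the two proteins, and retest identical constructs at the same restrictive temperature. Recovery confined to weak binders suggests competition, while a remaining defect belongs to the mutant.

If the protein assembles with itself, retest good growers too, since mixed assemblies may conceal defects. Findings differ among laboratories, so let this comparison decide for your protein.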